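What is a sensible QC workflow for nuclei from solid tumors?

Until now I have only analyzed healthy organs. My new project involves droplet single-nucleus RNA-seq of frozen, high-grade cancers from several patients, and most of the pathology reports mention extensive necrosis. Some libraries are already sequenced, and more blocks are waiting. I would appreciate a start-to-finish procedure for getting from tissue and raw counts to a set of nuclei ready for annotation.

The habit you most need to change is discarding everything over 5% mitochondrial counts. In healthy organs, that sensibly removes badly isolated nuclei. In necrotic cancers, the same reading can reflect the disease itself, and you could lose the majority of a library along with much of its malignant compartment.

Before extraction, put aside adjacent sections and check each block's RNA, favoring those with RIN ≥ 7. After sequencing, perform ambient correction and doublet removal. Set minimums of around 500 UMIs and 300 genes, moving them as your histograms warrant.

Now compute percent.mt = 100 × mitochondrial UMIs / total UMIs, and **keep everything up to about 50**. Make a per-sample table showing how many nuclei would fail at 5, 10 and 20.

Cluster after running SCTransform with vars.to.regress = "percent.mt". A high-percent.mt cluster may survive regression. Name it separately, subcluster it, and inspect cell-type markers, proliferation genes and inferred copy number. Whenever a tumor appears to have no cancer cells, search here first.

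Then work out whether those cells were dying in the body or were harmed at the bench. Respectable RIN and UMI values make degradation less likely. Better evidence comes from the saved sections, which never underwent isolation: look for cleaved caspase-3 and, by spatial transcriptomics, a well-demarcated patch of high mitochondrial expression.

Carry forward the populations that hold up, and delete low-complexity clusters with no discernible lineage. Run your main analyses twice, including and excluding the high-percent.mt nuclei, since 50 is only a working value with slim validation. Return to a tight threshold for non-necrotic specimens or when high values coincide with poor preps.

Finally, look before integrating, because malignant, myeloid and even T cells can differ by patient. To test this, prepare one library mixing two patients and another from either alone, then demultiplex by genotype. If patient identity drives the grouping, leave the data unintegrated. Reassess for samples processed in separate runs.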